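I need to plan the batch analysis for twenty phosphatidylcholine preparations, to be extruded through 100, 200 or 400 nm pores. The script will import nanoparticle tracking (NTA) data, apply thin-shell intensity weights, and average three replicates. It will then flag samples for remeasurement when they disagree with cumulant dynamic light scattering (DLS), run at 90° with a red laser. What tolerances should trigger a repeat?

A tolerance only makes sense if I know where good samples will fall, and one side of this comparison is being reshaped first. Multiplying a distribution by a humped function tends to trim its flanks. The resulting offset belongs to the calculation, so it returns with every repeat.

My hump is the shell weight, with a peak near 225 nm and a zero near 350 nm. It is the probable reason that converted relative variance falls roughly 10–60% below the DLS polydispersity index (PDI), typically 40%. Tight limits would have me rerunning sound measurements, while loose ones would let broad samples be logged as uniform. The shortfall varies too much for a fixed correction, and conversion doesn't bring the means together anyway.

I'll remove that step and set tolerances on the native, number-weighted distribution from iterative maximum likelihood. Its relative variance should lie on either side of PDI, usually within 0.05, so I'll flag gaps beyond 0.08. Its mean can run from about equal to the DLS diameter to 20% lower, or 25–40% lower when PDI approaches 0.3. These limits rest on modest evidence, so they are provisional. Anything outside them gets a search for aggregates and a monodisperse bead check on both instruments before I repeat it.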